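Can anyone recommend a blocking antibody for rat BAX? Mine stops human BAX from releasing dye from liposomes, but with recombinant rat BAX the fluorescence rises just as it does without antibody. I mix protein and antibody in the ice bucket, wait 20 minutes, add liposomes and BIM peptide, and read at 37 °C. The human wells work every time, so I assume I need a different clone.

Released dye cannot be put back, so a blocker has to bind before you trigger BAX. Your clone may bind rat BAX too slowly in the cold, however well the human wells behave. Before shopping, give both proteins 30 minutes with antibody at 37 °C, keep duplicates on ice, and add BIM afterward. Include warmed wells without BIM, with and without antibody, since heat can activate BAX. On a native gel, better binding should accompany better blocking. Evidence for this rescue is limited, but it is cheap to try, and an ice-only negative settles nothing.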